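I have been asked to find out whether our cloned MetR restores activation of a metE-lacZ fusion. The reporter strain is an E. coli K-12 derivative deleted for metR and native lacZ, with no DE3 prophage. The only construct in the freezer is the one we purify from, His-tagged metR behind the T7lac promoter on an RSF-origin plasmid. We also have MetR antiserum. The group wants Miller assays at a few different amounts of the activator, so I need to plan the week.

My instinct is to subclone, since this strain makes no T7 polymerase. That could waste the whole week, though. A high-copy T7lac plasmid can give modest expression in such a host, and the amount can rise with IPTG. For a scarce regulator, modest may already be more than native. Host polymerase reading through the lac operator might explain this, but that is untested.

So I will transform the plasmid I have and grow cultures at 0, 3, 5, 10 and 15 µM IPTG, plus 100 and 1000 µM to see the upper range. I will harvest at OD600 0.6 and blot equal total protein with the antiserum, including the metR-positive parent as my native reference. That blot chooses the doses for the Miller assays, each of which gets an empty-vector partner. The uninduced culture cannot be my negative control, because it may already contain plenty of MetR.

The evidence for this shortcut is narrow, so the pilot has to justify it. I will subclone if MetR is undetectable or ignores IPTG, or if we turn out to need native levels or less.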